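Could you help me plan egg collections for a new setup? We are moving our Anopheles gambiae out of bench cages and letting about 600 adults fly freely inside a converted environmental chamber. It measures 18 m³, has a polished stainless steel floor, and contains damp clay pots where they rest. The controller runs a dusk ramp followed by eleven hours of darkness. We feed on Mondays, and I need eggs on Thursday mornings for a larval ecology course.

Give the egg dish its own dim lamp, and leave it shining from before dusk on Wednesday until Thursday morning. Your chamber is effectively a large cage with a reflective floor. In total darkness, females often lay on such floors, probably because they resemble water and the dish is hard to find. The dusk ramp will not single out the dish.

1. Power a cool lamp from a supply that the controller does not switch off.
2. On Wednesday afternoon, cover a water-soaked sponge with filter paper in a 16 cm Petri dish, and place it next to the clay pots.
3. Point the lamp at the paper, keep the beam off the steel as far as possible, and dim it until the dish is just clearly visible.
4. Run the usual lighting programme.
5. On Thursday, collect the dish, turn off the lamp and examine the floor.

No best brightness or colour is established, and the practice comes from a single facility. If you still find stray eggs, vary the brightness between collections or try a matte floor covering.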